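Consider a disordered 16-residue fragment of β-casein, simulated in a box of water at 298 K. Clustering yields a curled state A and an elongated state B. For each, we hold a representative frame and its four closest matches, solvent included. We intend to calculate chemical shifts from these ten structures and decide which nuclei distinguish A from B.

Five frames supply just five water arrangements per state, whereas experiment averages countless ones. Write a calculated shift as

δ = μ + b + p + w,

where μ is the state's true shift, b is a constant bias, and p and w are peptide and water fluctuations. Subtracting state means eliminates b. For independent fluctuations, however, the within-state variance remains s² = s_p² + s_w². Define separation as

S = |mean_A − mean_B| / √[(s_A² + s_B²)/2].

Equally wide Gaussians overlap by 2Φ(−S/2), with Φ the cumulative normal distribution, so overlap below 10% requires S > 3.29.

Explicit waters reduce the harmless b while adding s_w, which can sink most candidates. Therefore, relax inside frozen water, delete it, and calculate in a continuum, accepting poorer absolute amide proton shifts. Cancellation may fail where an amide changes hydrogen-bond partners.

Apply S to all atom types, beginning with empirical predictors, which in practice rival or exceed DFT's separation. Since reports conflict on the benefit of removing water, test it by calculating s both ways for several residues.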